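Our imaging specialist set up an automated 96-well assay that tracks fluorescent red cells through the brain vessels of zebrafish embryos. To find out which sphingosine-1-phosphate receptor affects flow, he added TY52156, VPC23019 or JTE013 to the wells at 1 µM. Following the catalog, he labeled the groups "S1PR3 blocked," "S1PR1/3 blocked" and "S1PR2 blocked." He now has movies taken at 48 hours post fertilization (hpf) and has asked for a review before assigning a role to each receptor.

Establish which zebrafish receptors each drug blocks by overexpression rescue, and then repeat the plate. The group labels describe mammalian pharmacology, and automated tracking cannot correct a wrongly assigned target.

In embryo water, TY52156 at 100 µM appears selective for S1pr1, so its effects could be credited to the wrong receptor. VPC23019 at 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. JTE013 at 50 µM is likely to resemble vehicle against S1pr2 overexpression. His dose is also 50 to 100 times below these concentrations, so unchanged flow would exclude nothing. Nor can he assume that a low dose preserves mammalian selectivity.

He should proceed as follows.

1. List the receptors in the tissue. Embryonic brain capillaries mainly express s1pr1 and s1pr5a.
2. Inject one receptor mRNA per group at the one-cell stage. Begin with 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg for s1pr3a or s1pr5a, and adjust until each phenotype is reproducible.
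3. Expose every group to vehicle or each antagonist from 5.5 to 24 hpf, starting at the concentrations above. Include the receptors that each drug supposedly spares.
4. Score the fraction of affected embryos, and keep a drug and dose that rescue only the intended receptor's phenotype.
5. Repeat the imaging with a positive control, since an active antagonist alone can leave capillaries looking normal. Applying the Wnt inhibitor IWR-1 at 20 µM from 29 to 48 hpf should leave roughly a quarter of hindbrain capillaries perfused, and TY52156 or VPC23019 should rescue lumen formation. Stop there, because VPC23019 from 48 to 72 hpf causes brain bleeding.
6. Confirm any receptor assignment genetically, for example by transient CRISPR knockout.

The expected drug profiles rest on limited rescue evidence without binding measurements. Lower doses might work, JTE013 might act with other timing or readouts, and he can claim selectivity only among the receptors he tests.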